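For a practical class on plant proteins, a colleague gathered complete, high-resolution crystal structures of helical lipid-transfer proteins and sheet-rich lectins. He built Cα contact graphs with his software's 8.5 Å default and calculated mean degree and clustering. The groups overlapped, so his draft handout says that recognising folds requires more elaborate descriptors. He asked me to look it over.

The handout's conclusion is premature, because such generous links give sheets abundant triangles too. He should repeat the calculation down to 5.0 Å, stepping finely below 6 Å. The unchanged descriptors should separate near 5.5 Å, then fail as the graphs shrink towards bare chains.

For a less delicate exercise, he could link only consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. Either version needs checking on additional families, since small sets can hide overlap.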